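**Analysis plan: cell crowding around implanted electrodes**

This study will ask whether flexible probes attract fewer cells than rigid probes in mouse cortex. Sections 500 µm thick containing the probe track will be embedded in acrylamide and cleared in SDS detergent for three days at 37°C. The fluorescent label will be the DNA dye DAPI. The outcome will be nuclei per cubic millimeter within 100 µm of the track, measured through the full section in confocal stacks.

Clearing will remain at three days. That duration is a concern for antibodies: in mouse cortex processed like ours, 18-hour stains for neurons (NeuN) and vessels (Glut1) reach less far than after two days. Labs disagree on that effect, so antibody users should compare clearing times themselves. Our outcome depends solely on DAPI, which looks the same in this tissue after either duration.

We will therefore segment nuclei at all depths, divide by the sampled volume, and compare probe types with each mouse as one replicate.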